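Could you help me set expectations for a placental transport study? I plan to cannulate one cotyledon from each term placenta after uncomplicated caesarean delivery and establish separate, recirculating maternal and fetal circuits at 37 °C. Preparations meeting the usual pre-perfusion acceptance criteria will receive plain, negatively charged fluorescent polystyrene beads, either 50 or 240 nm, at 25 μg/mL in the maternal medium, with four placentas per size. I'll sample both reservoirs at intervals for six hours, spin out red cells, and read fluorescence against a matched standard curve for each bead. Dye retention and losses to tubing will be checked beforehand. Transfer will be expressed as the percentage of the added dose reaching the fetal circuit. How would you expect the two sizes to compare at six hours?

To reach the fetal circuit, a bead must cross the syncytiotrophoblast, its underlying matrix and the fetal endothelium. Vesicular uptake, release and movement through the matrix all tend to favour 50 nm particles over 240 nm ones, which are more likely to remain at or within the trophoblast. Your dye and tubing checks and separate standard curves cover the main ways that the measurement could distort this comparison.

One concern is that the beads might injure the barrier, particularly as the smaller ones present about five times the surface area at equal mass. To explain the size difference, though, they would have to open particle-sized defects within six hours. Plain, negatively charged polystyrene is fairly inert at 25 μg/mL, especially once coated with protein, and membrane damage is mainly a feature of cationic particles or much higher doses. I think this is unlikely to affect your result.

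A preparation could also develop a leak after passing acceptance. That matters most for the larger beads, where a small leak could rival true transfer, but it should affect occasional placentas and is unlikely to reverse the ranking. Continuing to record fetal pressure and volume, with the usual limit of a few millilitres lost per hour, should identify substantial failures.

I would expect clearly greater transfer of the 50 nm beads at six hours, probably by severalfold to about tenfold. As rough estimates, expect 10 to 30% of the dose in the fetal circuit for 50 nm, and a few percent or less for 240 nm, possibly close to background. The ranking is more dependable than those percentages. Correct for withdrawn samples, and expect maternal loss to exceed fetal gain for both sizes because the tissue retains beads.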